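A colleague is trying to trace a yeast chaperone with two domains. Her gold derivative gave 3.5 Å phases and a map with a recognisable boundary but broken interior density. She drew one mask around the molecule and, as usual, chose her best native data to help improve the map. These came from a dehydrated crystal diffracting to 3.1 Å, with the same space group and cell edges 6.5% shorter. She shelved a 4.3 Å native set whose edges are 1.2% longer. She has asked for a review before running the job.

A map produced this way could smear both domains and wrongly suggest that the gold phases are useless. Shrinkage this large may shift domains relative to each other, while her setup moves them as one body. She should average with the shelved set first, starting near identity and refining the operator, because its similar cell makes matching conformations likelier. She should then locate each domain in the 3.1 Å data by molecular replacement, using its excised, averaged density. Experience with this route is scant, but comparing helix continuity from both partners would test it.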